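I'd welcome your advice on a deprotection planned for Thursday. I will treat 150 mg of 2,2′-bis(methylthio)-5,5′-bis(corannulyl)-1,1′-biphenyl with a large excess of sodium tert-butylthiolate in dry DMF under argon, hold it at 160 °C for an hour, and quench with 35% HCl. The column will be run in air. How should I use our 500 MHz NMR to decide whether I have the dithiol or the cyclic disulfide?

Expect your main product to be neither. This reaction gives 2,8-bis(corannulyl)dibenzothiophene, with one sulfur fewer, in roughly 60% yield. It has the symmetry and aromatic couplings of both your candidates, and with no SMe or SH signal it is easily taken for the disulfide.

Start with 10 mg and submit the quenched material for high-resolution MALDI. Your substrate's monoisotopic mass is 742.179, so look for 714.148 (dithiol), 712.132 (disulfide) and 680.160 (dibenzothiophene). That measurement matters most.

Then purify the product and use the NMR to check that you aren't being misled by a fragment ion. In CDCl₃, the dibenzothiophene's bay protons, ortho to the biaryl bond, give the most downfield signal, between δ 8 and 9, with only couplings below 2 Hz. Treat this as support, since the shift alone isn't proven to rule out the other two.

If you need both sulfurs, a cooler or briefer run is the first thing to try, without any guarantee. Keep the other 140 mg back until a small run gives a confirmed two-sulfur product.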